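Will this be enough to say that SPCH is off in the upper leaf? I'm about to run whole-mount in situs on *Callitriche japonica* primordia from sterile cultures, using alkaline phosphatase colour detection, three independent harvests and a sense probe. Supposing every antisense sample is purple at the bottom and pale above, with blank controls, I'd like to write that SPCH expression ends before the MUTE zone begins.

No. That would demonstrate basal expression, but the pale region would not demonstrate absence. Base-only staining is what colour detection gives for SPCH in these primordia. With tyramide fluorescence, clearing and confocal imaging, SPCH also appears in apical cells and overlaps the MUTE zone. Repeated harvests and blank controls cannot tell you what a stain misses.

Stage could contribute to that difference, so pick primordia of one size. Take them together through the fluorescence protocol's preparation and hybridization with your DIG probe. Then develop a third normally, develop a third for longer and detect the rest fluorescently, with sense controls for all three. The working fluorescence recipe is mouse anti-DIG, goat anti-mouse, Alexa Fluor 488 tyramide, two days in 1% Calcofluor White in ClearSee, and confocal imaging. Look for clustered granular dots absent from the controls.

Report the limit of detectable expression. Use normal staining if the three agree, longer staining if it cleanly recovers the same additional cells, and fluorescence if nothing else shows them.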